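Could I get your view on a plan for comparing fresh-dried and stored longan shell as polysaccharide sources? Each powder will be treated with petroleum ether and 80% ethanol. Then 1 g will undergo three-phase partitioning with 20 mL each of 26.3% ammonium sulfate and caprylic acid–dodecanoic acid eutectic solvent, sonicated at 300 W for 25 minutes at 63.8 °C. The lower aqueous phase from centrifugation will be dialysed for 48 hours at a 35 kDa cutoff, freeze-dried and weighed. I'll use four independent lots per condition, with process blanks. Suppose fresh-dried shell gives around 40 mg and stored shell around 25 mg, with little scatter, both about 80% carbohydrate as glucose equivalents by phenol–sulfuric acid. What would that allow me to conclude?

Your weighed product is the water-soluble material that survives partitioning and stays inside the dialysis membrane. Petroleum ether and ethanol remove lipids, free sugars and many phenolics, partitioning sends much of the protein to the interface, and dialysis removes salt and small molecules. The blanks account for reagent residue.

Protein and nucleic acids large enough to be retained could still add weight, so it is worth asking whether they could explain the gap. At 80% carbohydrate, the fresh-dried product contains about 32 mg of glucose equivalents and the stored product about 20 mg. That leaves only about 8 and 5 mg for everything else, so 12 mg of the 15 mg difference tracks carbohydrate. Ordinary protein gives little colour in this assay. Nucleic acid sugars do react, but dried shell is very unlikely to supply the roughly ten milligrams or more per gram that would be needed. Contamination therefore does not change the comparison.

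With four independent lots per condition and little scatter, the difference is convincing. It describes recovery by this procedure, since storage could either make polymers less extractable or shorten them enough to escape dialysis.

You could conclude that fresh-dried shell is the better source under these conditions, yielding about 4.0% polysaccharide-rich extract against 2.5% for stored shell. That is roughly 60% more material at a similar carbohydrate content.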